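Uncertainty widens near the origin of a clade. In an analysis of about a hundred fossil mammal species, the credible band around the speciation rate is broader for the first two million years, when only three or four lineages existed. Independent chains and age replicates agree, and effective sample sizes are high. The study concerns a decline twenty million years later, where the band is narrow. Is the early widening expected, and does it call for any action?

Yes, the widening is expected, and it needs no fix. Three or four lineages over two million years provide only six to eight lineage-million-years of information, so many speciation rates fit the few events observed. Agreement among chains and replicates, with high effective sample sizes, indicates that the band reflects real uncertainty. It doesn't undermine the well-constrained decline twenty million years later.

Keep the full curve in the figure, note the small number of early lineages in the caption, and avoid reading a high initial mean as an early burst. Measure the decline against the well-constrained interval just before it, and report that difference with its credible interval.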